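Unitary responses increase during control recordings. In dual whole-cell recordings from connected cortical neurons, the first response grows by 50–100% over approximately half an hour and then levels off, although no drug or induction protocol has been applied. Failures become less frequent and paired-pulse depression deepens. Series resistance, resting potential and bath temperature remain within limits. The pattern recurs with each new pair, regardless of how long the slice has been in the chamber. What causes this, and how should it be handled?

The likeliest cause is dialysis of the presynaptic cell, which raises release probability. Fewer failures and deeper depression point to the terminal, and a clock that restarts with each pair implicates the recording itself. This can happen with an ordinary chelator-free internal, but depends on the connection. In rat somatosensory cortex, layer 5A pyramidal inputs to fast-spiking cells run up while their layer 2/3 counterparts stay stable.

There are three possibilities worth separating:

- The internal may be washing out something that restrains release. A mobile calcium buffer is plausible but unproven. If your internal contains little or no chelator, compare 0.1, 0.5 and 1 mM EGTA, remembering that EGTA can itself reduce release.
- The presynaptic spike may be broadening. This becomes the leading suspect if that pipette contains caesium. Use potassium gluconate with about 4 mM MgATP, 0.3 mM GTP and 10 mM phosphocreatine, and check pH and osmolarity.
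- Less likely, the test stimulation is causing potentiation. Lengthen the sweep interval to 15–20 seconds and avoid postsynaptic spiking.

Start by plotting spike half-width against response amplitude in your existing recordings. Parallel growth supports broadening, although a stable somatic spike cannot exclude changes in the axon. Then, in a few new pairs, collect a brief baseline, stop stimulating for 20 minutes and resume. Growth during the silence argues against a stimulation effect.

To locate the drift, hold the postsynaptic cell for at least 45 minutes and patch a fresh presynaptic partner, then do the reverse in other pairs. The cell whose replacement restarts the growth is the likely source. Alternatively, drive the presynaptic cell in cell-attached or perforated-patch mode. If the response stays flat, you have both the diagnosis and the best fix. Amphotericin B at about 200 µg/ml is usual, with a dye included to reveal accidental break-in. If growth persists, try perforating the postsynaptic cell, since its dialysis could remove tonic retrograde inhibition.

If you must stay in whole-cell mode, wait about 30 minutes for the plateau and require ten stable minutes before any manipulation, since a rising baseline can hide inhibition. Interleave untreated controls matched for time since presynaptic break-in, and avoid extrapolating a linear correction from a drift that saturates. The plateau reflects an altered synapse, so it may mask potentiation or facilitation and exaggerate depression. Report early and plateau values separately. For native release properties, use the first few minutes after presynaptic break-in or an undialysed presynaptic cell.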